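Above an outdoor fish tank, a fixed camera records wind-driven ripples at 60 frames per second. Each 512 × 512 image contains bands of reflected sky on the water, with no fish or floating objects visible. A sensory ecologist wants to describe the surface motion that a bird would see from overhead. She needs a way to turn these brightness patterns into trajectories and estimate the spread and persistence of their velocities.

Model each frame as a shifted copy of the last plus a change of shape: J(x + u) = I(x) + e(x). Kanade-Lucas-Tomasi tracking seeks the shift d minimising

E(d) = Σ [J(x + d) − I(x)]²

over a window. At the true shift, E(u) = Σ e², which deformation keeps above zero. In a small window, even the default 31 × 31, a similar ripple elsewhere may score better. Independent, zero-mean false jumps of length L and probability p then add roughly pL² to the velocity variance and dilute temporal correlations.

Many ripples are unlikely to match by accident together, so enlarge the window to about 129 × 129, sacrificing fine detail. Coarse pyramid levels make remote minima reachable, so use one level. Deformation also spoils the return journey of valid tracks, so permit about 8 pixels of forward-backward error, since 0.25 can reject most of them.

Then obtain image velocities from v(t) = x(t+1) − x(t) and subtract their mean across all trajectories.

This argument does not fix the numbers, which come from sparse qualitative tuning. Verify them by viewing tracks over the movie with 31-, 65- and 129-pixel windows.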